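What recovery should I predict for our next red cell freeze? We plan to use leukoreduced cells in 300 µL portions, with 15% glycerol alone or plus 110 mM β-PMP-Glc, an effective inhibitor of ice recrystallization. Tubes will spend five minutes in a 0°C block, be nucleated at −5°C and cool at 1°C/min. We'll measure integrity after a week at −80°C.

It's tempting to predict from potency against ice, but the cells get only a short, cold exposure. Where a compound also interacts with living membranes, an ice assay can't tell me what such an exposure will do.

For this glucoside I have to rely on its known behaviour, as the mechanism is unexplained. Without warm contact it does harm. I expect about 20% intact cells with it and 30–40% without, which would look like good grounds for dropping it.

I'll send that forecast with a proposed change: add treated and control tubes held for 10 minutes at room temperature, timed individually. Five to ten warm minutes should bring the treated cells to roughly 50% while leaving the control where it was. I won't promise an intermediate gain from an intermediate treatment, since even halving the dose can put recovery beneath the control. The warm tubes need the whole 110 mM.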